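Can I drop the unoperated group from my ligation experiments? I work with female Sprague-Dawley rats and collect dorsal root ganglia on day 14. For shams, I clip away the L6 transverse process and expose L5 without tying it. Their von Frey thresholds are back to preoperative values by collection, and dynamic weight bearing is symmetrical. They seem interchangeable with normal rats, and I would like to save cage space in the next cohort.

Keep the unoperated group. You have shown that shams start withdrawing at a normal force and load their feet normally. They could still react excessively to forces that were already painful, and such hyperalgesia can persist two weeks after exposure with bone removal. Support comes from young male Wistars, and results vary between labs, so check it in your females.

Your existing yes-or-no records cannot answer this. In the next cohort, test both hind paws before surgery and on day 14, with age-matched unoperated rats on the same schedule.

Work upward from about 0.008 to 100 g on the plantar surface, continuing well past threshold. Give five applications per filament, separated by at least five seconds, and flag forces that simply lift the foot. Rate each as 0 (nothing), 1 (slight contraction without movement), 2 (withdrawal), 3 (body moves away) or 4 (licking or biting). Average each filament's ratings and find the force giving 1.2 by linear interpolation. That is the threshold.

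Next, subtract 1.2 from each mean, replace negatives with zero, and integrate against force from the paw's preoperative threshold to your top filament. Keep those bounds and the force scale for both days. Endpoint area minus preoperative area, floored at zero, is the hyperalgesia score. Look at unfloored differences as well, because flooring makes even normal rats average above zero.

The deciding comparison is the shams' operated side against unoperated rats. Kruskal-Wallis followed by Dunn's tests will handle your three groups. Expect high ligated scores and no excess in opposite paws, and present threshold and weight bearing separately.

A nonsignificant result is insufficient. The confidence interval must exclude a meaningful excess, judged from retest variation in the unoperated rats. Remember also that scars can unblind your scorer. If the shams remain hyperalgesic, treat them as surgical controls or consider day 28. Collect unoperated ganglia either way.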